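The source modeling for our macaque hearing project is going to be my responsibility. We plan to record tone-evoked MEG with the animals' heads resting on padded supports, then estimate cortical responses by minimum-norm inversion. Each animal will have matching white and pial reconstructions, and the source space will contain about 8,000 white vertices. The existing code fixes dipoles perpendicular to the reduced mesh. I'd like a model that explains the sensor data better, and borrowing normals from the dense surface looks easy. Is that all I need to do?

I can't count on that helping. In clean human visual and motor evoked recordings, with head-casts and an empirical Bayesian beamformer, finer white-surface normals leave fit essentially unchanged. Link vectors, directed from white vertices to their pial partners, improve it in almost every person. But we have another species, no casts, a coarser mesh and a different inversion. The ranking could change here, and I have no grounds for simply trusting our present normals either. I need to compare them on a few animals.

First I'll make paired meshes. I'll delete pial vertices down to our target count, keep exactly the same indices on the white surface and copy over the triangles. Independent reductions would lose the correspondence.

Next I'll prepare three sets of orientations: the decimated white normals, the full-resolution white normals at the retained vertices, and the links. Each link is (p − w)/‖p − w‖, where w is the white position and p its pial match. All three models will have sources at the same white vertices, and each will get its own lead fields.

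Then I'll invert each animal's data three times, holding the preprocessing and solver settings constant. I'll do this even if the angles between the orientations look tiny, since the question is how well they fit.

I can score the models by cross-validated error or free energy. With free energy, I'll subtract the decimated-normal value from each alternative, animal by animal. A difference above 3 counts as a gain and one below −3 as a loss. I must tally both, or a method that helps some animals and harms others could pass for an improvement. If our recordings are very noisy, even large orientation errors may leave the scores indistinguishable.

If one method wins consistently, I'll adopt it for the whole project. Otherwise I'll keep our decimated normals.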